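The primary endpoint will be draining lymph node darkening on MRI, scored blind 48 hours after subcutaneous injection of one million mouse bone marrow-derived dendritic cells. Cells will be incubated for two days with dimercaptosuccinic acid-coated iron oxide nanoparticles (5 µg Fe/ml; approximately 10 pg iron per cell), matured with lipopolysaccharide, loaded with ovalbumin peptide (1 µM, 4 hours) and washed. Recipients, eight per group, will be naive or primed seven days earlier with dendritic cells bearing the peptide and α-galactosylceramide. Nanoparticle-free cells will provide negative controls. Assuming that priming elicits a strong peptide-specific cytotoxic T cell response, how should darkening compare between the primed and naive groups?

The injected cells display the same peptide used for priming, which makes them targets for cytotoxic T cells that will be near their peak at day seven. These effectors enter peripheral tissues and can kill dendritic cells at the injection site, before the day or two needed for migration has passed. Darkening should therefore be clearly weaker in primed mice than in naive mice, whose own cytotoxic response cannot develop within 48 hours.

Iron outlasts the cell that carried it, so killing could be masked if the label reached the node anyway. However, iron from cells killed in the skin should mostly stay with local macrophages over this period. Drained debris and cells killed after arrival may leave some residual signal, but this would be expected to narrow the difference without erasing it.

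Each draining node will be scored against its opposite, with nanoparticle-free recipients defining baseline, and the groups will be compared by a rank test. Lower scores in primed mice will be read as reduced delivery to the node, consistent with immune elimination of the injected cells.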